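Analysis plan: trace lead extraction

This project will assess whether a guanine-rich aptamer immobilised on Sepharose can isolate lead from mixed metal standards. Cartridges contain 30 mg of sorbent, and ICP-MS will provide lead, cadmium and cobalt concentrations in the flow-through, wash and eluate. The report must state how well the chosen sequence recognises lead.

We will condition and load in 5 mM MgCl₂, pH 6.0, then wash with 5 mL of it, all at 4 °C. Minimising salt would inflate apparent recognition, because DNA sorbents in dilute buffer or sodium chloride retain divalent metals whatever their sequence. Magnesium probably occupies the nonspecific sites, although this is unproven.

A poly-T cartridge will run alongside. We will claim recognition only if cadmium and cobalt largely wash out and eluted lead far exceeds the control value, with roughly 80% versus 10% expected. High control retention will prompt longer washing or a review of the medium.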